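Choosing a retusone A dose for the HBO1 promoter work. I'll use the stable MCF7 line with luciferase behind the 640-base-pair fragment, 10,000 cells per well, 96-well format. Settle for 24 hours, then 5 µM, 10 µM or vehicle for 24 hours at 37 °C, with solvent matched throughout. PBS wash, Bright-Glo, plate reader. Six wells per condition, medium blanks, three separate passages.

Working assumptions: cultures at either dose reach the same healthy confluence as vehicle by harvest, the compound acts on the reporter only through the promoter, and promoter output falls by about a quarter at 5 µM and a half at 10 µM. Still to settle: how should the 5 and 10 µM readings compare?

Luminescence per well depends on the number of viable cells, the luciferase in each cell and the efficiency of the light reaction. The doses can be compared directly if only the second changes.

The obvious concern is that retusone A might kill or sicken cells, lowering the signal without inhibiting the promoter. To mimic the expected difference between doses, the 10 µM wells would need about a third fewer functioning cells than the 5 µM wells. That conflicts with the stated assumption of equal, healthy confluence, and small unnoticed differences would only nudge the ratio. Direct enzyme inhibition or a general block on translation is likewise excluded by the assumption that the compound acts on the reporter only through the promoter.

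A second question is whether luciferase made before dosing could mask the decline. This would matter if the reporter persisted for much of the treatment, but firefly luciferase typically has a half-life of a few hours in mammalian cells. After 24 hours, little of the starting pool should remain, so the signal should lie close to its new level.

After subtracting the medium blank and normalising to vehicle within each passage, the 5 µM wells should therefore read about 75% of vehicle and the 10 µM wells about 50%. The 10 µM reading should be roughly two-thirds of the 5 µM reading, reflecting lower promoter activity. Under these assumptions, 10 µM gives the clearer effect and is the better working dose.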